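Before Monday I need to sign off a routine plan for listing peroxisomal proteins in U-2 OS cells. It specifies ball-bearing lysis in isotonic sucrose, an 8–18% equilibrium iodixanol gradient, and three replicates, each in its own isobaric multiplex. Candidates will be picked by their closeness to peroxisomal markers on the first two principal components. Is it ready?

Run-to-run variation shouldn't distort the profiles, since all of a replicate's fractions are measured together.

What bothers me is treating closeness as identity after sorting on just one trait. Unrelated things that share the trait become neighbours, and a two-dimensional plot can hide what little distinguishes them.

Our trait is density, and mitochondria can run beside peroxisomes on this gradient, separating well only in later components. Our list could fill with mitochondrial proteins.

So it needs a pilot. Differential centrifugation in fine steps can separate these two more clearly in gently lysed osteosarcoma cells, probably by exploiting size, though other groups' results are mixed. I'll split a lysate cleared at 200 × g between the gradient and nine pelleting spins ending near 120,000 × g, keeping the supernatant. Then I'll compare marker separation using full profiles, including endoplasmic reticulum and endosomes, which pelleting can confuse with peroxisomes. I'll approve whichever scheme leaves peroxisomes most distinct from their nearest neighbour.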